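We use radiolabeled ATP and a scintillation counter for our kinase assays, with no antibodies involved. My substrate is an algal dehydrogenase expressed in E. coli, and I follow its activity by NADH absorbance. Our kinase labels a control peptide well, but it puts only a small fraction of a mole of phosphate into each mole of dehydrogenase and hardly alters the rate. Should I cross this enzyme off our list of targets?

Keep it on the list for now. Your counter sees only newly transferred phosphate. Any unlabeled phosphate attached by the bacterial host is invisible, yet it could block the sites and already be activating the enzyme. It is unclear how widespread this is, so look for 80 Da increments in the intact mass.

Unless that spectrum shows unmodified protein, expose a portion to lambda phosphatase with 1 mM MnCl₂ at 30°C for two hours, increasing the amount until the mass stops shifting. Retain untreated and mock-incubated portions. Purify away the phosphatase so that it cannot erase your label.

Now give each portion active or catalytically dead kinase with 0.2 mM labeled ATP for an hour at 30°C. Calculate incorporation as background-corrected substrate counts divided by counts per picomole of ATP, then by picomoles of dehydrogenase. Measure NADH rates in matching unlabeled reactions.

Greater labeling after stripping points to previously occupied sites. If stripping also slows the enzyme relative to the mock and rephosphorylation revives it, the modification probably promotes activity in vitro.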